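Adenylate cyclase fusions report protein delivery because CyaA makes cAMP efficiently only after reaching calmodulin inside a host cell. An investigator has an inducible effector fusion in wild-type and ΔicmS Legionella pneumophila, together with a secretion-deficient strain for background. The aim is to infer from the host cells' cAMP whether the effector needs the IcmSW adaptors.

Signal above background depends on fusion supply, working secretion machinery and any help from adaptors. With equal inocula and expression, supply cancels, leaving approximately:

(mutant cAMP − background) / (wild-type cAMP − background) = fraction of machinery function retained × fraction of export possible without the adaptor.

The ratio therefore isolates adaptor dependence only when the mutant's machinery is intact. Equally aged stationary cultures fail this condition, since ΔicmS cells alone destroy the coupling protein DotL as they enter that phase. Exponential cultures satisfy it, because they still have DotL and already secrete through Dot/Icm.

It follows that induction and harvest must both precede the loss. Locate it with hourly DotL immunoblots, add IPTG in early exponential phase for about 2.5 hours, and collect late exponential cells before DotL falls. Wash them, spin equal numbers onto differentiated U937 cells, and assay cAMP one hour later.

The equation also supplies a check. Independent RalF should give about one, and dependent SdeA much less. If equally expressed RalF falls short, suspect the machinery term and collect sooner.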